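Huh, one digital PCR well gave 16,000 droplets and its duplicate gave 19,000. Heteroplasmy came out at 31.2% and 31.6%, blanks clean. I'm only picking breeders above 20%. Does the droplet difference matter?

No, the difference doesn't matter. Both counts are normal for a system that makes about 20,000 droplets, and comfortably above the usual minimum of 10,000. Concentration is calculated from the fraction of droplets that are positive, so having fewer costs only a little precision. Small differences in droplet generation and transfer readily explain the gap.

Your duplicates agree within 0.4 percentage points and the blanks are clean. Record the animal as 31.4% and keep it as a breeder.

For the remaining animals, I'd repeat a sample only in these cases:

- A well has fewer than 10,000 droplets, poorly separated clusters or almost no negative droplets.
- The result is within two or three points of your 20% cutoff, or the duplicates fall on opposite sides of it.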